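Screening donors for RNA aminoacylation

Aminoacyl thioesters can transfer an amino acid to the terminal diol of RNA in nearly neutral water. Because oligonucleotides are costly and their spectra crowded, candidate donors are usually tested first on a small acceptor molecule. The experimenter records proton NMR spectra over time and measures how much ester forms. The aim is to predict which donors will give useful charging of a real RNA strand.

The appropriate acceptor is an unprotected nucleoside. A nucleotide may seem more faithful, but 5′-mono-, di- and triphosphates all react far less readily and invite false negatives. In RNA, the phosphate on the last residue is a diester with one negative charge, and diesters have roughly the reactivity of nucleosides. Additional charge is thought to raise the diol's pKa, although this explanation is inferred from reactivity trends. The nucleoside's exposed 5′-hydroxyl takes up very little of the amino acid.

A standard mixture contains 20 mM adenosine, 200 mM free-amine thioester and 0.5–1 M MES at pH 6.5. Poor solubility is handled by lowering the nucleoside to 2 mM. The reaction is monitored at room temperature for a day or more, and the H1′ integrals give:

Yield = (2′-ester + 3′-ester + bis-ester)/total nucleoside species.

Agreement among laboratories is incomplete, so check the choice with a parallel monophosphate reaction and validate hits on duplex RNA. For enzymes, organic solvents or donors strong enough to acylate phosphate, first compare nucleoside, monoester and diester against a short RNA.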